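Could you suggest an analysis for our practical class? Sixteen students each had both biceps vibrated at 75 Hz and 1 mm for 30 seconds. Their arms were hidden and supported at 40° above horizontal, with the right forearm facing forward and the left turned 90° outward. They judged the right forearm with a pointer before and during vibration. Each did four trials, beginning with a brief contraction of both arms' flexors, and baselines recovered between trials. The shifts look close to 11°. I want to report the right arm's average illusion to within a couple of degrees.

Signals from one arm affect where the other is felt mainly when the forearms are aligned. If they lie parallel in front of the body, vibrating the second biceps cuts the extension illusion by around a fifth, even in a pointing task. Your students' left forearms were turned outward by 90°, where that influence largely disappears. The ordinary before-and-during analysis is therefore appropriate.

For every trial, subtract the judgement made during vibration from the preceding baseline judgement, with both expressed in degrees above horizontal. A positive value means that the elbow felt more extended. Use the judged baseline instead of the support's actual 40°, so that each student's constant pointing error cancels.

Average the four trials for each student, then take the mean and standard deviation of those sixteen values. The 95% confidence interval is the mean ± 2.13 × SD/√16. Plot the individual values as well, since people differ in their response to vibration.

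Report this as the right arm's extension illusion, stating the postures and vibration settings. You need no adjustment or additional condition.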